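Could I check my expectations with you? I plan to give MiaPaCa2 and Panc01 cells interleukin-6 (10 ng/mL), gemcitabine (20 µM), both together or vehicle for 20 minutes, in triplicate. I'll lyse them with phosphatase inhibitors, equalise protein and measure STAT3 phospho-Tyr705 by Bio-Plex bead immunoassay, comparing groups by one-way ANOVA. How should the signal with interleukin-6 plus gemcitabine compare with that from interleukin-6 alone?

Let's follow one cell through those 20 minutes. Interleukin-6 binds its receptor, gp130 brings the JAK kinases together, and STAT3 starts being phosphorylated on Tyr705 within minutes. By 20 minutes we are near the usual peak, before SOCS3 feedback has done much to shut it down.

Meanwhile, gemcitabine enters through nucleoside transporters and is gradually converted to its active phosphates. Cells in S phase may begin to slow their replication forks, but the wider stress response, altered gene expression and death take hours to days. Neither the drug nor its metabolites have an established direct action on this receptor or its kinases.

Could we be stopping too early and hiding an effect? To shift our signal, gemcitabine would have to change JAK or phosphatase activity across much of the population almost immediately, which is unlikely. It might alter STAT3 signalling many hours later, but that effect does not yet exist in the cells we lyse. The timing limits our conclusion without distorting the measurement.

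We might also lose phosphate during harvest, since a washed cell has lost its stimulus but still has active phosphatases. With prompt, cold lysis and your inhibitors, that loss should be small and shared by both groups.

We should therefore expect interleukin-6 plus gemcitabine to give about the same signal as interleukin-6 alone, with no significant difference in either line. Both should exceed vehicle, by an amount that depends on each line's basal activity and receptor levels, while gemcitabine alone should resemble vehicle.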